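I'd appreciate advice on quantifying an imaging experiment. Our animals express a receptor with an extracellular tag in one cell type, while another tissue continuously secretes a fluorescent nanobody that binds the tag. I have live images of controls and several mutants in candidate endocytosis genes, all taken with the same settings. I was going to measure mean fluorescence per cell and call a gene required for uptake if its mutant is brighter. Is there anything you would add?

That rule could discard your real hits. Your label stays with receptors as they enter the cell, and the internal store can exceed the surface signal despite acidity and degradation. An uptake mutant would then usually be darker.

1. Settle which compartment dominates in controls. Compare summed fluorescence in spots with summed diffuse fluorescence, and identify the spots using endosome and coated-pit markers. With directly tagged receptor, bleached membrane should recover more readily than isolated vesicles.
2. Make your prediction from total = S(1 + kT), where S is surface signal, k the internalization rate constant and T the internal signal's lifetime. Your internal-to-surface ratio estimates kT. After a full block, S must rise (1 + kT)-fold just to break even.
3. Score total intensity and spot density separately. When both decline, suspect impaired uptake, then check receptor expression, retention and nanobody secretion.
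4. Seek confirmation with acute dynamin inhibition, remembering that surviving spots may still be endocytic.

The evidence behind this prediction is limited, and a mostly surface signal may indeed brighten, which is why step 1 comes first.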